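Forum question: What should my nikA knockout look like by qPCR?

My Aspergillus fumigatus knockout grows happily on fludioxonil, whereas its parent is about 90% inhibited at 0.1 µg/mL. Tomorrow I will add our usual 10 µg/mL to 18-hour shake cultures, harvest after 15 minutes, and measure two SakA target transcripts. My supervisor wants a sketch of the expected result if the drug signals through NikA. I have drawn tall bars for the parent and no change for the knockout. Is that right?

Best answer: Draw a real but smaller rise for the knockout. You are using about 100 times the parent's IC90, the concentration that cuts growth by 90%. That much fludioxonil can partly activate SakA without NikA, by an unknown route. A strain can resist the drug over days and still signal within minutes, so this dose alone would make NikA look less important than it is.

Split each culture four ways and add solvent or 0.1, 1 or 10 µg/mL. Sketch the parent rising at all three doses and the knockout rising only at the last. Decide whether NikA is required from the lowest doses that clearly induce the parent, and quote that range.

Blot for phospho-SakA as well. Compare the knockout with both its own solvent sample and the untreated parent, since its resting phosphorylation can be high. Include an osmotic shock to show that its pathway still works.

Don't treat hundredfold as a fixed boundary. Plate values only approximate liquid sensitivity, so rerun the series if you change medium, culture age or harvest time.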